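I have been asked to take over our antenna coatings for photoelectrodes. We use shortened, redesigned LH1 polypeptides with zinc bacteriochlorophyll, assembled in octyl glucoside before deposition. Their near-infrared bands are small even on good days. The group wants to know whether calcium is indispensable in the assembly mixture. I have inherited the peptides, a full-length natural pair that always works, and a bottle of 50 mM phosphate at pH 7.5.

Those small bands suggest marginal stability, so I should calculate ionic strength first. Half the sum of molarity times charge squared gives about 0.12 M for that bottle, and even 0.06 M might erase calcium-free assembly. Phosphate also precipitates calcium. My natural pair could succeed regardless, so it cannot vouch for the buffer. I'll stay near 0.02 M, using 50 mM Tris at pH 8.5 without salt, and compare yields with and without 5 mM CaCl₂. Whether these peptides share that sensitivity is uncertain, so I'll then increase NaCl stepwise.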